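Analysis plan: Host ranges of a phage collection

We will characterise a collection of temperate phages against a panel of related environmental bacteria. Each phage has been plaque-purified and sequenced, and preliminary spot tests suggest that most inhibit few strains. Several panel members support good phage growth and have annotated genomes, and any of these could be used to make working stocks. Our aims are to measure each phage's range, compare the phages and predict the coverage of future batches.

Most people would first spot one stock per phage and treat that range as fixed. Yet the strain that last produced a phage can shift its range severalfold, even from around 10% to 70% of a panel. Identical phage sequences, CsCl purification and matching host restriction-modification annotations do not make stocks interchangeable. Our unit of analysis will therefore be the phage and propagation host together.

1. We will grow every phage on at least two permissive hosts, even where defence genes match, and record each combination separately.
2. We will spot stocks side by side at equal titre in triplicate, scoring zones as clear, turbid or absent.
3. We will calculate Dice similarity, 2c/(a+b), where a and b count the strains inhibited by each stock and c counts those shared. Differences will be attributed to genotype only between stocks sharing a host.
4. We will forecast untested combinations from the direction and size of shifts in other phages grown on the same two hosts. Without those data, we will give a wide interval that includes severalfold change. We expect little change where resistant strains lack the receptor.
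5. We will retest discordant stocks after gradient purification to exclude soluble inhibitors, and sequence both to look for mutations and contaminating host prophages.
6. Because concentrated spots can clear without replication, we will plate dilutions and calculate efficiency of plating, the titre on the test strain divided by that on a common reference strain.
7. We will passage each stock through the other host. A range that follows the latest host will indicate a reversible, non-genetic effect.
8. We will compare modifications in native phage DNA before crediting methylation, which can protect against restriction but escapes ordinary sequencing.

Evidence for such large shifts is limited and rests on concentrated spots with turbid zones counted as positive. It establishes neither productive infection, a mechanism nor a general multiplier.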